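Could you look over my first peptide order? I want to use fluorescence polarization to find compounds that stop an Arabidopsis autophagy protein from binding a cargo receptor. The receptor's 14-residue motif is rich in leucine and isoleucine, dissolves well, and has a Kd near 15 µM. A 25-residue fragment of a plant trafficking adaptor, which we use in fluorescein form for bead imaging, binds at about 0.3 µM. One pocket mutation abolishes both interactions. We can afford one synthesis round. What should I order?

Most people would order the receptor motif with a dye. However, it would stay mostly free at 1 µM protein, and labeling could make it insoluble. Use the fluorescent adaptor fragment as your tracer, since it binds more tightly, tolerates fluorescein, and appears to share the pocket. Order the receptor motif unlabeled. Add enough protein to bind half the tracer, then titrate the motif to about 300 µM, solubility permitting. A sigmoidal fall toward free-tracer polarization confirms competition and provides your positive control. Confirm eventual hits against the receptor itself.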